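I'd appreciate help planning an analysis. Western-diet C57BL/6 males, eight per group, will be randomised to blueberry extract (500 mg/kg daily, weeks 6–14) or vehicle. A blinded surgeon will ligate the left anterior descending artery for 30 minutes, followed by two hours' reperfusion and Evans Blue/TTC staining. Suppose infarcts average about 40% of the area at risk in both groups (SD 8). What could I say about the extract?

Ligature placement varies between mice, but Evans Blue measures the territory each heart had at risk, and your endpoint is already expressed relative to it. With randomisation and a blinded surgeon, placement is unlikely to favour either group or hide a benefit. Eight mice per group and an SD of 8 give a standard error of 4 percentage points for the difference, and a 95% confidence interval of roughly ±9 points. You can say that this regimen did not detectably reduce acute infarct size in Western-diet males. The data argue against a reduction larger than about a fifth of the control infarct, while leaving a smaller benefit possible.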